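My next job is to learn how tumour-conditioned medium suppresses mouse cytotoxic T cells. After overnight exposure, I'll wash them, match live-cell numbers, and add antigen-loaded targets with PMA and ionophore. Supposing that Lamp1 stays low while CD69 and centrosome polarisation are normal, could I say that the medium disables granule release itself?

Simple cell loss wouldn't explain it, since I'm matching live cells.

What bothers me is inferring inability from a test that asks for two things at once. Whatever fails the second is recorded as lacking the first. Real α-synuclein seeds can go undetected in dividing reporter cells, possibly because their aggregates must also keep up with division.

My cells must both attach and secrete, so I could blame intact granules and miss a tumour effect on adhesion. The drugs bypass TCR signalling, yet strong degranulation can still need integrin binding and pulling, whatever CD69 and the centrosome do. That isn't found consistently across labs, so I'll test it with 10 µg/mL LFA-1-blocking antibody and an isotype control.

I'll add drugs-only wells and subtract their Lamp1 from that with drugs plus targets. Losing just that increment would suggest a contact problem. Conjugation, ICAM-1 adhesion and tension probe measurements will come before any claim about release.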